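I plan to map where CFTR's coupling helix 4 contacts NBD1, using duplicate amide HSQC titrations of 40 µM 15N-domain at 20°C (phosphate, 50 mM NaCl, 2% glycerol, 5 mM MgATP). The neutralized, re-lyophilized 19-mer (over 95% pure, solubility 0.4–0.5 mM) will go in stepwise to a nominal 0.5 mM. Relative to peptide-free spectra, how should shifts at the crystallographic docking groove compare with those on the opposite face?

The groove should show the larger shifts, clustered together and growing with each addition, while most of the opposite face should barely move. Amides beside the docking site, around F508 and its neighbours, feel the peptide directly. An isolated helix will probably bind weakly, so I'd expect fast exchange, with peaks sliding by modest amounts and perhaps not reaching saturation.

I do wonder whether a roughly twelvefold excess, at the edge of solubility, could move peaks just by sticking everywhere or changing the solution. But 0.5 mM of a 19-mer is only about 1 mg/mL, too little for appreciable crowding or viscosity. The usual culprit would be leftover acid from purification, and you've neutralized that and are working in buffer. Any remaining counterions add little to 50 mM salt. Indiscriminate sticking would tend to give small, scattered changes, and it has no reason to trace out the crystallographic groove. Your opposite face measures that background in the same tube, so I don't see this changing the comparison.

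I'd calculate combined proton and nitrogen shifts, scaling nitrogen by about 0.15, and map those that stand above background in both titrations. A few distant residues may follow the same curve through conformational coupling, so take the main contiguous patch as the contact site. The last addition may not fully dissolve, which would blur a fitted affinity but leave the location of that patch unchanged.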